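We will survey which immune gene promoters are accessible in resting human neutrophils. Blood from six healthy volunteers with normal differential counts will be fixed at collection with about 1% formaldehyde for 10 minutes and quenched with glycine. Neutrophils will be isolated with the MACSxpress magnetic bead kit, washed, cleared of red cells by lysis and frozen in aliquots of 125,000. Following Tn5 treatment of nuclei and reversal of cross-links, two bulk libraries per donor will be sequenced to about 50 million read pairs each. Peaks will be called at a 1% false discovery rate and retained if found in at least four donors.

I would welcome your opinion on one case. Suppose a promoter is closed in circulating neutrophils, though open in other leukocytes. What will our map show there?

MACSxpress was designed for fresh blood and relies on antibodies recognising and removing unwanted cells. If fixation damaged their surface epitopes, those cells would remain with the neutrophils. However, ten minutes in 1% formaldehyde is mild and preserves most lineage markers, and neutrophils already form the majority of leukocytes in these donors. Contamination of a few percent is more likely than failed depletion, and a stained aliquot would show its extent.

The question is then how much signal those cells supply. As a rough estimate, 50 million pairs give a background of five to ten fragments per 500 bases. A promoter yielding a few hundred fragments in a pure population would add only a handful at 1 to 2% contamination, usually too few to pass the threshold in four donors. Contamination nearer 10%, or an exceptionally strong promoter, could produce a reproducible small peak, especially because neutrophil chromatin is comparatively inaccessible.

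The map will most likely show background or a faint bump at that promoter, with no retained peak, correctly representing it as closed. Lineage promoters such as CD3E and CD19 provide a convenient measure of any residual signal when judging marginal peaks.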